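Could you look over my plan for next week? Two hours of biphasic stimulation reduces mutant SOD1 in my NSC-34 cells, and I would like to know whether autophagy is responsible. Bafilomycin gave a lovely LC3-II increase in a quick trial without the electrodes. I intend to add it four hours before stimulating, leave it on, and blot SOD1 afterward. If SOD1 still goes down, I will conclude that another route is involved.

First show that the block survives stimulation, which can nearly erase the LC3-II increase you saw without electrodes. Run vehicle and bafilomycin, each with sham and stimulation, and harvest right at switch-off, before markers can recover. Using loading-normalized LC3-II, divide the drug's increase over vehicle under stimulation by its increase under sham. If that ratio lies well below one, beyond replicate noise, the block is unverified and you cannot call SOD1 loss autophagy-independent. Evidence for this effect is sparse, so let these dishes tell you whether it affects your cells.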